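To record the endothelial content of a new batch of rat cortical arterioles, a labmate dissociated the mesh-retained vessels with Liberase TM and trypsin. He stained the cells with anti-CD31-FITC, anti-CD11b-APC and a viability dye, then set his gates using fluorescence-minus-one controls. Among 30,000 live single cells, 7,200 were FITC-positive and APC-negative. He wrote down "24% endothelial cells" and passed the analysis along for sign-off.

The thing to look at in this preparation is which reagent produced the FITC signal. Trouble arises when Griffonia simplicifolia lectin is borrowed from mouse brain protocols as an endothelial marker. In rat brain arterioles dissociated with these enzymes, it can label smooth muscle and miss the endothelium, so a lectin-positive majority is probably muscle. Not every laboratory finds this, and anyone using the lectin should check it against CD31 in their own digest.

His FITC signal, however, comes from an antibody to CD31, and there is no lectin in the tube. CD31 is the appropriate marker for this count. He also placed CD11b in a separate channel, which keeps microglia and perivascular macrophages out of the endothelial gate, and he excluded dead cells and doublets from the denominator.

The ordinary calculation therefore applies. Multiply the 7,200 CD31-positive, CD11b-negative cells by 100 and divide by the 30,000 live single cells, giving 24%. The entry can be signed off as written.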